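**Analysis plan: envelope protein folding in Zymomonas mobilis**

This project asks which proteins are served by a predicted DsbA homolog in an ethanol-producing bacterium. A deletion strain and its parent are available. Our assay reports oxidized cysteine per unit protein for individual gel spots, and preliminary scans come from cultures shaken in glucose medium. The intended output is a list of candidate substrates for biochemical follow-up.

**Primary comparison.** Candidates will be identified from parent and deletion cultures grown from dilute inocula in completely filled, tightly closed screw-cap tubes. An aerated pair will accompany every replicate. Shaken cultures alone could give false negatives, because oxygen can support enough DsbA-independent disulfide formation to make the strains look alike, even under identical aeration.

**Sampling.** Separate tubes will supply growth readings. Sample tubes will be opened once, during active growth, and quenched immediately with cold trichloroacetic acid at a final 10% (w/v).

**Scoring.** Signals will be normalized to abundant cytoplasmic proteins unaffected by the deletion. We will calculate (parent label/protein) ÷ (deletion label/protein) for each oxygen condition. Envelope proteins reproducibly reaching 1.5 will qualify, and an aerobic value near one will not disqualify them.

**Validation and scope.** The rationale rests on limited E. coli evidence and may not transfer. We will test it by asking whether the deletion loses more label when sealed while the parent stays oxidized. Since filled tubes are not strictly anaerobic and alter metabolism, each conclusion will specify its growth condition.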